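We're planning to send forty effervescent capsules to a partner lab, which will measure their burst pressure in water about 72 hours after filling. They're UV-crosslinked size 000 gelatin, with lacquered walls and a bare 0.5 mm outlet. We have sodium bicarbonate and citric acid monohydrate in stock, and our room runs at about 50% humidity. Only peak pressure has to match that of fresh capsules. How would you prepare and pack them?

Start from what sets that peak. Your outlet is made of something that water alters, so it may have no fixed breaking pressure. When resistance is falling as force is rising, the result is a race, and anything done to quiet the reaction in transit can handicap it on arrival.

That is the trouble with the obvious choice of drying the acid. Behind lacquer, its water of crystallization is an important part of the water available for making gas. Remove it and a capsule capable of about 120 kPa opens nearer 45, probably because the gelatin spends longer softening. Your partners would think that the journey had ruined the batch. Nor does drying the acid prevent deterioration if the air is left uncontrolled.

Use the monohydrate straight from the jar, and lower the humidity around it. In a nitrogen-purged glove box at 15–19%, blend one part acid with 1.2 parts bicarbonate by mass, load about 420 mg per shell, and close the seams with UV-curing glue. Pouch them in foil in the same air and heat-seal. Ship at room temperature with no ice packs or silica gel, as either can make shells crack. Tell your partners to expect a similar peak after a longer wait.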